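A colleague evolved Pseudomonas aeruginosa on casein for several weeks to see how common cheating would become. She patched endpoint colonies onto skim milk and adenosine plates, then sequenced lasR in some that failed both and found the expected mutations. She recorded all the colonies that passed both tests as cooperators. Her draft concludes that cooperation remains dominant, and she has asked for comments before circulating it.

The weakness is that only the negatives were checked. Milk mainly reports LasB, and adenosine reports LasR. An rpoS mutant passes both, yet it cheats by using the secreted aminopeptidase PaAP that others supply. Up to about one colony in four could be misfiled this way, which might overturn the conclusion.

She should replate all isolates with N-acetyl-L-glutamate as their only nitrogen source, using 0.5% in ammonium-free M9 agar plus 0.5% sodium pyruvate. After 24 hours at 37°C, she should compare them with wild-type, lasR and rpoS controls. Any halo former that grows barely or not at all moves provisionally into the cheater total.

This plate is an indirect and lightly tested indicator, so the remaining cooperators deserve the same scrutiny as the suspects. I would sequence rpoS in some of each, grow them alone on casein, and compete them at 1:99 against a cooperator with the same psdR background. Isolates that struggle alone but gain ground in mixture are cheaters. The claim of dominance should wait for that recount.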